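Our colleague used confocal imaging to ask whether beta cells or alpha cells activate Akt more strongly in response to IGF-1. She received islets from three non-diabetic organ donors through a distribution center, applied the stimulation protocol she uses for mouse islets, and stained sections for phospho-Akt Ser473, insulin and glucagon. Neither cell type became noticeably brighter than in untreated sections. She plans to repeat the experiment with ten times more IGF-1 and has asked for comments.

The repeat should address the state of the islets before the ligand dose. Human islets that have been isolated and transported often respond poorly to IGF-1 regardless of donor health. Sustained mTOR/S6K1 signaling contributes by suppressing IRS proteins downstream of the receptor, so a tenfold increase could produce equally dim images. I recommend lowering mTOR activity during stimulation with MSDC-0160.

1. Give the next shipment a night at 37°C in CMRL-1066, 10% serum and roughly 5 mM glucose.
2. Transfer 150 islets into 1 mL of this medium for each treatment, with duplicate sets for imaging and blotting. They need no starvation.
3. Compare solvent, 100 ng/mL IGF-1, MSDC-0160 alone, and IGF-1 with MSDC-0160. Cover 10, 20 and 50 µM sensitizer initially. Leave out lithium, which can prevent restoration.
4. Pretreat an extra combination sample with the PI3K inhibitor LY294002. A real Akt increase should disappear there.
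5. After 90 minutes at 37°C, wash everything cold. Fix the imaging set immediately, and sonicate the other in lysis buffer with protease and phosphatase inhibitors.
6. Blot Thr308 and Ser473, normalizing to total Akt and then to the same donor's solvent control. Select the smallest dose at which cotreatment clearly exceeds solvent and IGF-1 alone at both sites. If phospho-S6 Ser235/236 over total S6 has not decreased, reassess dosing.
7. Image the matching samples at fixed settings and quantify each cell type separately against its own solvent control.

Any resulting difference between cell types describes sensitized islets and should be labeled accordingly. The rescue has a small evidence base, and experience elsewhere is inconsistent, so she should verify it on her blots before interpreting images. That pilot should also include starved islets given a brief IGF-1 pulse. Should those respond consistently, she can do without MSDC-0160.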